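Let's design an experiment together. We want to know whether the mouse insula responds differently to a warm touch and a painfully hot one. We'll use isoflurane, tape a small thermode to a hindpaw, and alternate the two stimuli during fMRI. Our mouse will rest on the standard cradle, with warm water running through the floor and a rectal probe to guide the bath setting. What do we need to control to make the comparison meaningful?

We need to control the heat reaching the rest of the animal. With a perfectly normal rectal reading, the contact between belly and floor can be 45 °C or hotter above the pipes. Meanwhile, the back sits near 35 °C.

Now recall that heat nociceptors in hairless paw skin begin firing around 40–42 °C. Are we delivering a second painful stimulus all session long? Possibly. Fur and blood flow may keep the skin cooler than the contact, and nobody has established an effect on pain responses. But the hot contact is real, and we can get rid of it.

Lift the mouse onto a grid inside a chamber, heat the floor and shell separately, and bring the air to 36.0 °C. Hold rectum, back and belly at 36.3 ± 0.5 °C. The hot spot disappears.

Would you rather keep your cradle? If its water exceeds about 38 °C, calibrate fiber-optic probes inside the magnet and measure right over the pipes. Keep it if every site stays within 2 °C of rectal temperature. If any reaches about 40 °C, build the chamber.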